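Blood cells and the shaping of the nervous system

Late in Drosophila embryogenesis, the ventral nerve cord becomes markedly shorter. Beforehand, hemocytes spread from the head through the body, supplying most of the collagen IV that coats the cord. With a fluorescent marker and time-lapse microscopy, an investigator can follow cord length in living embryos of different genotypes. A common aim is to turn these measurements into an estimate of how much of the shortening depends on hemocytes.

Begin by producing embryos in which hemocytes are absent altogether. A serpent allele that blocks their formation is the established route. Driving hid with an early hemocyte-specific GAL4 line is another, which requires its own validation. Build in a GAL4-independent cord label and a marked homolog to distinguish control siblings.

Halting migration with dominant-negative Rac may look equivalent, since it also leaves the cord bare. However, the immobilized cells continue to deposit collagen IV in the head. Such embryos develop herniated guts and deformed cords, and their condensation fails more severely than it does without hemocytes. The apparent requirement is therefore inflated.

Next, establish that removal was early and complete. Stain a separate batch at stages 13–14 and again afterward, and count cells throughout the body, especially the head. Where possible, verify reduced collagen IV on the cord with no anterior accumulation. If cells remain, increase expression or describe the depletion as partial, which probably understates dependence.

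Inspect for gut herniation and cord kinks or breaks before and during imaging. State how often each occurs, and keep affected embryos in a separate analysis.

From stage 15, measure length and follow the tail every few minutes. About three hours of fast tail-to-head shortening precede about nine hours of slower, symmetric shortening, and each phase should be compared at equal ages. Calculate S = (initial length − final length)/initial length. The hemocyte-dependent proportion is then 1 − S(depleted)/S(control). It reflects every hemocyte activity, including the clearing of dead cells.

Migration blocks remain valuable for asking where matrix must be laid down. Evidence for their added harm is limited, offers no conversion factor, and may not implicate collagen alone. To test it, image trapped and hemocyte-free embryos together, and ask whether dominant-negative collagen IV eases the extra defect while UAS transgene number is held constant.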